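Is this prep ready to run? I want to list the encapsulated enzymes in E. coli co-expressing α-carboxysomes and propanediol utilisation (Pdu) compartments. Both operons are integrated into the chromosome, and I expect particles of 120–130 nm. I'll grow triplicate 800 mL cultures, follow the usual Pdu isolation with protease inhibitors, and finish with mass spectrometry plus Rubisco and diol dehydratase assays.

Best answer: Most people would ask about losing a plasmid during co-expression, but your operons are chromosomal, so that doesn't arise.

My concern is that you want a complete list from a single enrichment. Enrichment keeps things according to how they behave during processing, and targets that look alike can part company. Parasitologists see this in skinned deer, where nodules of one Onchocerca worm stick to the hide and those of another mostly remain over the back muscles. Even sequencing every nodule on the hide can leave a mixed infection undiscovered.

Your mass spectrometer is equally limited to what reaches the final tube, and you may wrongly leave Rubisco off the list. In Salmonella, the Pdu isolation gives dehydratase without detectable Rubisco activity, and the carboxysome isolation gives the reverse. That is unexplained and may not carry over to your host, but it warrants a check.

Matching diameters don't guarantee co-purification, so divide each culture into two 400 mL portions before lysis. Run your Pdu isolation on one. On the other, run the full carboxysome protocol, including twelve 30-second sonication bursts and a 10–50% sucrose gradient, looking for particles near 40%. Don't merge the recipes. Process single-operon strains both ways to measure selectivity and carry-over in E. coli, and assay both enzymes in both preparations before compiling your list.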